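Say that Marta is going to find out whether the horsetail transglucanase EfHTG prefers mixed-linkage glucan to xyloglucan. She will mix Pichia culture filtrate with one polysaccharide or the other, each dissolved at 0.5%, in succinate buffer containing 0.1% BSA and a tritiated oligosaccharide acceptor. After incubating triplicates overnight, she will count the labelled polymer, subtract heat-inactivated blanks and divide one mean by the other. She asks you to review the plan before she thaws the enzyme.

Marta's plan is sound as written. The line that deserves a moment's thought is the 0.1% bovine serum albumin, because there is one kind of EfHTG comparison in which that routine amount misleads. When the donor is insoluble cellulose, such as filter paper, the enzyme gives much less product at 0.1% than at a few percent. A ratio of paper activity to soluble activity then reflects the albumin concentration as well as the enzyme's preference, and the assay calls for a higher level on both donors.

Neither of Marta's reactions contains cellulose. Her xyloglucan and her mixed-linkage glucan are both in solution, and EfHTG activity on these two donors changes little when more albumin is supplied. Raising it would leave her numerator and denominator about where they were, so she has no reason to add a second set of tubes.

She should keep her buffer, run the triplicates and divide the blank-corrected mixed-linkage glucan counts by the blank-corrected xyloglucan counts. She can report that figure as the enzyme's relative activity on the two donors under her stated conditions.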